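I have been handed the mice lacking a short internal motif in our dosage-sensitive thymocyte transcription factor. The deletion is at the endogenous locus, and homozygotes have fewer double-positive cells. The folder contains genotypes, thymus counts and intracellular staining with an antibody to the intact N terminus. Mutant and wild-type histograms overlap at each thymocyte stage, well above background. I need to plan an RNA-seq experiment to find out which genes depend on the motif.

My first job is to check how much protein the homozygotes make, because that decides which mice I compare. A deletion can raise a factor's level two- or threefold, for instance if the missing region helped repress its own gene. The surplus can then cover part of the defect, even in mice with an obvious phenotype. In that case I would want the deletion over a null allele to bring the level nearer normal.

The staining in the folder settles this. The antibody binds a region both proteins have, the cells are matched by stage, and the histograms overlap. These homozygotes make a normal amount of protein, so there is no surplus to correct. Removing a copy would only risk adding a shortage to the loss of the motif.

I will therefore intercross heterozygotes and compare homozygotes with their wild-type littermates. I will sort the same thymocyte stage from both, balance sex and library batches, and treat each mouse as one replicate. The differences will tell me what losing the motif does at normal dosage.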